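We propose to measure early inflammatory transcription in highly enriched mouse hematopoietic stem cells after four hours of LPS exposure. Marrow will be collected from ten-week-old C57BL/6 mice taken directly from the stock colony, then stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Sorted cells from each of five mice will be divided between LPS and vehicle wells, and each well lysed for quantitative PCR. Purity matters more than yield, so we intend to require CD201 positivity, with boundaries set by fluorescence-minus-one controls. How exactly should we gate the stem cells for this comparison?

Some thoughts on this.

Inflammation can distort stem cell gates, notably by raising Sca-1 on progenitors that normally lack it. Here, however, the marrow comes from untreated mice and LPS is added after sorting, so the markers are read at steady state. Young adult C57BL/6 mice are also well suited to this panel.

The next question is whether the staining itself alters the response. CD201 is the endothelial protein C receptor, and some antibodies against it block ligand binding, which could interfere with anti-inflammatory signalling by activated protein C. That pathway should contribute little in a short culture of washed cells without added ligand. Bound c-Kit antibody and sorting stress could shift baseline transcription, but both wells from each mouse share those exposures. Requiring CD201 will discard some cells, which is acceptable when purity takes priority, and it helps exclude progenitors that could contribute their own LPS response.

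None of this gives a good reason to depart from conventional gating, which is very likely to serve well. Gate cells by forward and side scatter, then select singlets, viable cells and lineage-negative cells. Within these, take the c-Kit-high, Sca-1-positive population, then the CD150-positive, CD48-negative fraction, and finally the clearly CD201-positive cells. Use the fluorescence-minus-one controls to place the CD150, CD48 and CD201 boundaries, leaving out events that straddle the CD201 threshold. Sort in purity mode with the same gates for all five mice, then split each sample between LPS and vehicle for the paired comparison as proposed.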